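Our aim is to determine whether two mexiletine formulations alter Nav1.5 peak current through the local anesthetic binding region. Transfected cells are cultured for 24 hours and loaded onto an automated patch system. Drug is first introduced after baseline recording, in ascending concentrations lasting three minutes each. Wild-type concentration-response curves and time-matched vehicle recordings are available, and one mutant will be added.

The standard approach is to compare wild type with F1760A, and its weakness is that it can miss the region's role in current enhancement after prolonged exposure. Mexiletine still produces that chaperone-like gain in F1760A, making Y1767A the better first mutant for incubation experiments. In this design, however, the 24 hours of culture are drug-free, and exposure lasts only minutes during recording. The endpoint is acute block, so we will use F1760A as usual.

Both constructs will receive the same pulse protocol, and availability curves will be checked so that a gating shift is not mistaken for altered affinity. For each cell, fractional block will be calculated as 1 − I(drug)/I(baseline), after correction for rundown using the vehicle recordings.

We will fit a Hill curve for each formulation and compare log IC50 between constructs, accounting for cells that share a transfection. The reported effect will be the mutant-to-wild-type IC50 ratio with its confidence interval. A ratio clearly above one will support block through the local anesthetic region.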